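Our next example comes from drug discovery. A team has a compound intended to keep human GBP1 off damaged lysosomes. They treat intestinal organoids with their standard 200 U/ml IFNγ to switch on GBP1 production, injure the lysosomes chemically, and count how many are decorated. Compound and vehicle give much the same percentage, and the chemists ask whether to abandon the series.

Turn the interferon down first. Dilute it stepwise to around 0.1 U/ml, and find the weakest dose that gives dependable lysosomal staining in these organoids. Compare compound with vehicle there, outlining lysosomes with a separate marker and measuring each one's brightness above background at identical, unsaturated settings. One minus the treated-to-vehicle ratio gives you the fraction lost. Why bother? A cell flooded with GBP1 may coat its lysosomes despite a working inhibitor. And a lysosome can shed most of that coat while you still call it decorated.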